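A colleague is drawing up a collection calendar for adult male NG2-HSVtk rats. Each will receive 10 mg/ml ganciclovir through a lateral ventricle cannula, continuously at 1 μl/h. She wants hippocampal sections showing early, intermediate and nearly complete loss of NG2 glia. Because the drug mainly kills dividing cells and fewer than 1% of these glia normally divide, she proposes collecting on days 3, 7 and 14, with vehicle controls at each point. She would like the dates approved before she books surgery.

The fraction of NG2 glia dividing at rest is a property of undisturbed tissue, and it does not cap the fraction that divides after cells start dying. In these rats, this infusion removes over 99% of hippocampal NG2 glia within two days. All three of her dates can therefore be expected to fall after the decline she wants to follow.

NG2 glia divide to replace missing neighbors, and hippocampal DNA synthesis rises during infusion, mostly in NG2-positive cells. The likely explanation for the speed is that each wave of death draws survivors into division, although high local drug levels might kill them without it. In either case she should drop the resting rate from her forecast. Splitting the difference between her estimate and total ablation would still predict far too many survivors.

I recommend these changes.

1. Use day 2 as the nearly complete time point.
2. Collect on day 1 as well, expecting most cells to be gone already, with wide variation among rats. To look for earlier stages, she will need to sample within that first day.
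3. Record the infused side and keep the hemispheres separate, since depletion is stronger on that side.
4. Check depletion before committing the full cohort, because results differ between labs. Give transgenic littermates ganciclovir or vehicle for two days.
5. In matched hippocampal sections from the infused side, count cells positive for both NG2 and Olig2. The second marker excludes pericytes, which also express NG2.
6. Convert counts to densities and calculate the surviving fraction as treated density divided by vehicle density.
7. Reserve sections for assessing neurons. Inflammatory cytokine expression rises within a day, and by day 2 roughly three quarters of hippocampal neurons are damaged or lost, though this varies widely.

She should rebuild the calendar around the first 48 hours and book the littermate comparison first.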